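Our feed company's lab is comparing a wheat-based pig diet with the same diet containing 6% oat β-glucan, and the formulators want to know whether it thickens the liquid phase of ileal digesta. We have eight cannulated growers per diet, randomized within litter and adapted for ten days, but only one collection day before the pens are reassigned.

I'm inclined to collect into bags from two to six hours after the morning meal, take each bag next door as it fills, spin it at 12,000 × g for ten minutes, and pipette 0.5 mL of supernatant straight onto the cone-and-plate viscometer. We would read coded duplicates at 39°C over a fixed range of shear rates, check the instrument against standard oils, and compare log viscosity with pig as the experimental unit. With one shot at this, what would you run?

Your plan fits the question well. The likeliest way to lose a real difference is for microbial enzymes to keep cutting the β-glucan after collection, so that a sample that was thick in the pig reads thin on the instrument. That risk is greatest when digesta sit around, are pooled over hours or go through freezing and thawing. Taking each bag next door, spinning it and reading it immediately leaves little opportunity. Breakdown inside the pig may be substantial, but that is part of the answer your formulators need.

The spin should not hide an effect either, since 12,000 × g for ten minutes removes particles while leaving dissolved polymer in the liquid you want to measure. Shear thinning and temperature could create apparent differences, but a common shear range at 39°C makes the diets comparable, and the oils and coding cover instrument error and operator bias.

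A higher reading could come partly from mucus, altered water content or wheat arabinoxylan. Both diets contain the wheat, however, and any change in secretion or water caused by the supplement still counts as thickening. You would only need to separate those contributions to claim a mechanism. Slower transit could shift when the meal reaches the cannula, though four hours of collection after ten days of adaptation makes it unlikely that you would miss the β-glucan altogether. A single day adds scatter, so a subtle effect could escape eight pigs per diet, but I would expect a doubling to show.

I would run it as you have described. Average the log readings to one value per pig at a common shear rate, keep litter as the block, and give the formulators the viscosity ratio between diets with its confidence interval, for ileal liquid collected two to six hours after feeding.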